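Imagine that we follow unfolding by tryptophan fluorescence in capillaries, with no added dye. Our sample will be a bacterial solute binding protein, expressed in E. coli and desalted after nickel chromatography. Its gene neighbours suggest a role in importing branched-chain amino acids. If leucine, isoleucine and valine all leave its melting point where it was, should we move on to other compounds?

Before you move on, think about what went into the capillary. Changing the detector does nothing to the history of the sample. A recombinant binding protein can give no thermal shift with a metabolite it binds tightly, and then give about ten degrees after exhaustive dialysis. We have only thin evidence, chiefly dye-based melts of one arginine-binding protein, so treat it as a risk for our protein and instrument.

Why might it happen? Perhaps the protein brings ligand along from the host. Some of you will object that a large excess of ligand should still raise the melting point, and normally it should. Perhaps, then, something like imidazole or nickel interferes. We don't know, but dialysis deals with both candidates, so don't let the theory talk you out of trying it.

Give the sample four successive dialyses with vigorous stirring. Then melt it again, alone and with the same three amino acids. Check anything above roughly two degrees by titration calorimetry. Nothing guarantees a response, but keep those candidates until you have retested them.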